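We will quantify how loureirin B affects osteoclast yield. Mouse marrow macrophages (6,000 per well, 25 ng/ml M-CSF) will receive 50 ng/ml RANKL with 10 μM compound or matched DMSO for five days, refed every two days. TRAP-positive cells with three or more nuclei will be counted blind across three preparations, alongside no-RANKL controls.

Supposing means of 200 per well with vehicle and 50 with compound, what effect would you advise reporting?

The main thing to weigh is whether loureirin B could kill precursors or slow their growth. Fusion depends on cell density, so even a moderate loss of precursors could cause a disproportionate fall in multinucleated cells. Your no-RANKL controls establish that formation requires RANKL, but they don't exclude this. However, you are measuring yield, and fewer osteoclasts is a real reduction in yield whether it arises through survival, proliferation, commitment or fusion. Even a large effect on precursors would change the explanation while leaving your number intact. It would matter if you went on to claim selective inhibition of differentiation, for which you would want total nuclear counts and viability in parallel wells with M-CSF and compound.

I also considered whether counting cells could misrepresent the response, since extensive fusion produces fewer, larger osteoclasts, and mature ones eventually die in culture. To explain a fourfold drop through extra fusion, the treated osteoclasts would need roughly four times as many nuclei each, while accelerated maturation and death would tend to leave large remnants. Either should be obvious during counting. Five days with regular feeding is a conventional window, and 200 osteoclasts in vehicle wells indicates a productive culture, so neither is a likely explanation here.

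I would report that 10 μM loureirin B reduced the yield of TRAP-positive cells with three or more nuclei by 75% relative to matched DMSO, from 200 to 50 per well, after five days with M-CSF and RANKL. That is 150 fewer osteoclasts per well, or a treated-to-vehicle ratio of 0.25. Show the paired values for the three preparations and calculate the interval from those. Describing the result as reduced osteoclast formation under these conditions is justified as the experiment stands.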